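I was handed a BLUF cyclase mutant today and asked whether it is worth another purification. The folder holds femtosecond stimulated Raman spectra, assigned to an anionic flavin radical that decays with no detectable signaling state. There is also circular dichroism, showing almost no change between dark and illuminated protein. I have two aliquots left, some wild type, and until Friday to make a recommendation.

My instinct is to drop it, but could both measurements miss a good enzyme? Yes, since Raman could overlook rare switching that builds up under a lamp, while the dichroism difference would cancel anything already active in darkness. Those are only possibilities, so I need rates.

I'll use one aliquot to look for a slight flavin red shift during sustained illumination, as a hint. Either way, the other goes into ATP titrations under continuous light and in darkness. I'll decide after comparing kcat, KM and absolute dark activity with wild type.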